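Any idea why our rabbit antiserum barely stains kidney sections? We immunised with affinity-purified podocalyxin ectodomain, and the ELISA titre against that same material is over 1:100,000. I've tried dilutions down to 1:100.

My first suspect is that fixation masks the epitopes, although your ELISA could also be misleading you.

1. Test masking by staining acetone-fixed frozen kidney alongside a validated podocalyxin antibody. Glomeruli should be bright. For paraffin sections, try 20 minutes of heat retrieval at pH 6 and pH 9. If the control also fails, check your detection reagents.
2. The titre may be against a tag or IgG leached from an antibody column, since immunogen and coating share any contaminants. Test against an unrelated tagged protein and the capture antibody, and blot glomerular lysate.
3. The immunogen may differ from kidney podocalyxin in species or glycosylation. Suspect this if the serum blots only the recombinant band.

If there is some tissue reactivity, affinity-purify the serum on independently purified antigen. Otherwise, buy a validated antibody.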